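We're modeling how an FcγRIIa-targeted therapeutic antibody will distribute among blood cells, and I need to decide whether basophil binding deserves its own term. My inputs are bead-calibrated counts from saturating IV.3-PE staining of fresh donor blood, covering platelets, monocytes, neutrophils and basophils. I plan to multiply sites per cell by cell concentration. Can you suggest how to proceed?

Remeasure the leukocytes before multiplying. Saturating IV.3 picks up FcγRIIb, so your model could assign basophils far too much target. Monocytes and neutrophils should shift little, and platelets lack IIb. In all leukocyte counting tubes, follow a validated Fc block, insufficient alone, with unlabeled aglycosylated 2B6 (N297Q) at 10 µg/mL. After about 15 minutes on ice, add IV.3 without washing, and model those counts. The effect isn't consistent between labs, so include a comparison without 2B6: blocking should remove almost all B-cell signal while preserving the monocytes' signal.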